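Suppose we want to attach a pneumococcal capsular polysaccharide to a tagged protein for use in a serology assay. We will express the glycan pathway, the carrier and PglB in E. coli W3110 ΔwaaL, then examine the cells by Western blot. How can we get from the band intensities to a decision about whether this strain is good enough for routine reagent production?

Begin with what the antibody sees. Every carrier molecule has the same tag. Unmodified molecules run as one band, while those bearing sugar chains of different lengths form a ladder above it. Provided the signal is unsaturated, intensity approximately tracks the amount of carrier.

Call the background-subtracted ladder signal L and the unmodified signal U. The glycosylated fraction, or conversion, is then L/(L + U). Use induced whole-cell lysate so that purification cannot alter the proportions, and run a control without PglB to identify which bands depend on transfer.

A high fraction means that the host is doing its job. Removing waaL alone can achieve this, as it does for PglB with Francisella O-antigen and CmeA.

A low fraction does not reveal its own cause. Transfer requires glycan, so first confirm that the cells make the capsular polysaccharide, for example with a specific antibody.

If they do, consider the host. It is tempting to dismiss K-12's remaining O-antigen genes because it makes no O-antigen. Yet wbbH-wbbL suppresses PglL glycosylation with Klebsiella O2 in this very background, enough to make the difference between roughly one tenth and nine tenths conversion. That justifies trying one more lambda Red knockout, covering all five genes from wbbH through wbbL.

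Grow the mutant beside its parent and recalculate L/(L + U). Measure conjugate yield per litre too, since a fraction says nothing about quantity. If conversion remains poor, examine glycan supply and transferase expression. Weakly expressed PglB gives very little glycosylation.

Is the deletion certain to help? No. Its benefit has not been established for PglB or this polysaccharide, which is why the parent belongs in the comparison.

Keep the original host if L makes up most of the signal. If L is a small share despite confirmed glycan synthesis, make the deletion and adopt whichever strain performs better.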